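**Background**

A material used for collecting molecules has affinities of its own, and these help to decide what reaches the assay.

Consider sampling salmon skin mucus. Medical wipes give up the antibody IgM but lose the immune protein C5, gauze does the opposite, and cotton loses both, probably by binding them. A low reading may therefore describe the cloth more than the fish. Where a protein ends up need not reflect its biology.

**Exercise**

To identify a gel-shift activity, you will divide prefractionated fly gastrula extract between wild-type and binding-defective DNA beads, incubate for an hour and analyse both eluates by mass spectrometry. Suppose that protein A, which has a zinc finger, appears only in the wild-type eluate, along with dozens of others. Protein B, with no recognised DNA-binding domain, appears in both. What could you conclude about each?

**Solution**

The DNA beads, like the cloth, can hold proteins for reasons unrelated to the question. Because we examine the retained material this time, the error adds proteins to the lists. A could be one of many accidental passengers. B could be the factor, some of which sticks even to mutant beads, and a true subunit need not have a familiar domain. You can neither accept A nor reject B.

A more informative design crosses the beads, so that both samples lose sticky proteins and the control loses the factor beforehand. Incubate equal halves, with titrated poly(dI-dC), on mutant and wild-type beads for about an hour in the cold. Gel shifts should show activity remaining mainly in the mutant-bead supernatant. Incubate each supernatant with fresh beads of the opposite type, wash alike and salt-elute. Rank proteins by spectra and distinct peptides and, since crossing has limited support, test the leaders singly and together for the native shift.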